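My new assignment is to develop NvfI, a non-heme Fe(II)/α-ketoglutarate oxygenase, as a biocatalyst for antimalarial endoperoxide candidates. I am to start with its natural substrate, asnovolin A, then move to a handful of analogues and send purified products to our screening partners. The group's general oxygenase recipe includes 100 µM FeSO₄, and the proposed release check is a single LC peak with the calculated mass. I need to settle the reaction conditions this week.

The peroxide bond is the whole point of these compounds, and our recipe would cost me that bond. With 100 µM FeSO₄, NvfI turns asnovolin A into a hemiacetal isomer, which seems to arise when free Fe(II) cleaves and rearranges the endoperoxide. It can be isolated and has the calculated mass, so it would pass our release check. Our partners would be testing the wrong molecule.

The main change is to add no iron. NvfI then has enough metal for catalysis, and the endoperoxide is the major product. I must also check every purification buffer for EDTA, since I will be relying on the metal that is already there.

For the pilot I will combine 10 µM enzyme with 250 µM asnovolin A, 2.5 mM α-ketoglutarate and 4 mM ascorbate. The buffer will be 50 mM Tris-HCl at pH 7.5, and the incubation 2.5 hours at 30 °C. A tube with 1 mM EDTA should be inactive, which will keep anyone from describing this as a metal-free process.

A further tube gets the old iron supplement, with nothing else changed, to show me where the isomer elutes. I will compare retention times at the product mass, ideally beside the metabolite from a fungal strain blocked just after NvfI.

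The analogues could go either way, so each needs its own pair of reactions with and without iron. If we later bring in a homologue and find it inactive unsupplemented, about one equivalent of iron is my first experiment, though it may not rescue anything.

The release check also has to include structural characterisation, as a mass cannot tell me that the peroxide is present. I will scale up asnovolin A without added iron, and do the same for each analogue unless its paired reactions give the same product.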